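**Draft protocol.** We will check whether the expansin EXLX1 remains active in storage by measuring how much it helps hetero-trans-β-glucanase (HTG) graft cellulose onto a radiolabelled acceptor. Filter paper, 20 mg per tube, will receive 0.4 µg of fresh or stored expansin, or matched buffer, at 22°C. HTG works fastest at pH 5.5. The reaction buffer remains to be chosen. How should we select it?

**Comments.** This assay detects one component through the help that it gives another. Such help shows only when the assisted step is holding things back. Fungal variants with improved protein processing, for example, can look ordinary when young, probably because secretion is still too light to tax them.

Here the untaxed system would be HTG at its optimum, where it possibly opens up cellulose alone. Fresh and spoiled expansin would both resemble buffer, and good stocks might be thrown away.

EXLX1's enhancement is insignificant at pH 5.5, greatest at 4.5 and moderate at 6–6.8, so select the buffer by the response to expansin.

1. Test fresh expansin against matched buffer in triplicate at pH 4.5, 5.5, 6.0 and 6.8.
2. Confirm each pH in a scaled-up mock mixture, because storage buffers shift it.
3. Adopt the pH giving the clearest difference in rates, and include fresh expansin in every storage test.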